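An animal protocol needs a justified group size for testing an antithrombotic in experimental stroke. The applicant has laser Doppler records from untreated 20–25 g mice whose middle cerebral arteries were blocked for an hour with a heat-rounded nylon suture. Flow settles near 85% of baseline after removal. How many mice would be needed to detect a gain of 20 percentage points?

Start with what produces the gain. Let R = 100 × control reflow signal / preocclusion baseline. A drug that removes a fraction f of the deficit gives Δ = f(100 − R).

A bare suture is mostly a removable plug. With R = 85, even complete rescue yields only 15 points, so adding mice cannot deliver the proposed 20. R must fall through a process the drug can treat. Collagen activates platelets, and coating the suture can bring R to roughly 35. For an assumed f of one-third, Δ then rises from 5 to about 22.

Therefore, dip blunted, disinfected 6-0 nylon repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry it. Aim for about 5 µg per suture, calculated as batch dry mass gained divided by suture count.

Support for this coating is thin, so pilot it against bare sutures of equal diameter, using vehicle, 60 minutes of occlusion and 60 minutes of reflow. If the deficit persists, take the coated group's standard deviation s. For 80% power at two-sided 5% significance, use approximately n = 16s²/Δ² per group, plus expected losses.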